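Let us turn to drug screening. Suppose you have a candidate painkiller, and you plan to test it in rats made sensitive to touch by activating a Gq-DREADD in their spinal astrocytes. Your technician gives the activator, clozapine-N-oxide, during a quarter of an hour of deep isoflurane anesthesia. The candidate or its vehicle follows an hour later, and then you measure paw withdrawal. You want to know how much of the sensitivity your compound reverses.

You may have nothing to reverse. These astrocytes appear to strengthen pain synapses if touch and movement accompany the first minutes of activation, and to weaken them if that input is missing. Waking up afterward does not bring the hypersensitivity back. So give the activator to habituated, awake rats, let them walk immediately, and record their activity for at least 15 minutes. The evidence is narrow, so before crediting your compound, confirm that DREADD rats given its vehicle become more sensitive than control-vector rats given the same activator.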